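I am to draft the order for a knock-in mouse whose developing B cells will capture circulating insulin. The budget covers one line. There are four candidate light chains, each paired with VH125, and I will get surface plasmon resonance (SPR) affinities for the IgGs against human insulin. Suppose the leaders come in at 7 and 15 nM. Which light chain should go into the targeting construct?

That gap is too small to spend a mouse line on. An anti-insulin clone trailing about twofold by SPR can hang on to insulin some ten times longer on cultured B cells. My best bet is to keep everything within severalfold of the leader, express each as membrane IgM, and compare occupancy and retention against excess unlabeled insulin, gating on equal receptor levels with a Fab. Since the goal is capture in an animal, the ranking must also hold at 37 °C with mouse insulin. I will place the order after that check.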